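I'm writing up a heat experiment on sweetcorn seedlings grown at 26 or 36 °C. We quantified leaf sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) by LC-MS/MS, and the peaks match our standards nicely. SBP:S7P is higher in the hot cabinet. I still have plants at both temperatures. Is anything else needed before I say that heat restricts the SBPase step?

Yes, check how much of that SBP is turning over. In maize, most can be inactive material or a mimic that matches standards perfectly, and heat might change its share. Run an hour-long ¹³CO₂ time course at each growth temperature, freezing leaves without shading them. Correct for natural abundance and confirm that S7P labels well. Scale each compound's amount by 1 − m₀, where m₀ is its fraction still unlabelled at the plateau, and report this estimated active ratio beside the original. If you cannot label, keep only the conclusions that stand with SBP removed.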